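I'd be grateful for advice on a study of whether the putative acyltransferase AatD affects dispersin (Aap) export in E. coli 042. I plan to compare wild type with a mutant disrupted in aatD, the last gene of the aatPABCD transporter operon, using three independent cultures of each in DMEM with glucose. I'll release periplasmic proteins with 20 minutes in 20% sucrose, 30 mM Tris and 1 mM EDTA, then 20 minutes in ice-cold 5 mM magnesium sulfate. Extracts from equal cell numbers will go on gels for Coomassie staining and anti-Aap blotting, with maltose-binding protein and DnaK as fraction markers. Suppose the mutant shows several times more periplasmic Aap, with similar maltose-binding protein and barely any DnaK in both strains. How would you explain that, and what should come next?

I start with the markers. Similar maltose-binding protein indicates comparable periplasmic release, and scant DnaK argues against lysis, so a severalfold difference in Aap looks real.

Could constructing the mutant have caused it independently of AatD? Because aatD is last in the operon, there are no downstream transporter genes to silence. The disruption would have to destabilise the upstream transcript substantially, or coincide with a second mutation affecting this same pathway. Both seem much less likely than loss of AatD itself, and complementation would address them.

I also wonder what the shock recovers. It mainly releases soluble protein, so if AatD acylates Aap, wild-type Aap could remain with membranes while the unmodified form comes out freely. That could contribute substantially to the difference, though it would still mean that AatD controls Aap localisation. Increased synthesis could also enlarge the pool, but an enzyme encoded with the exporter is more likely to act on processing.

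My reading is that AatD is needed for efficient Aap export, and that Aap accumulates in the periplasm without it, plausibly because it lacks an acyl modification. Next I would restore aatD on a plasmid, alongside empty vector and a predicted catalytic mutant, and blot whole-cell, membrane, surface and supernatant fractions. I expect less surface Aap in the mutant, with rescue only by active AatD. Mass spectrometry or labelling with a clickable fatty acid would then test acylation, which the periplasmic blot alone cannot establish.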